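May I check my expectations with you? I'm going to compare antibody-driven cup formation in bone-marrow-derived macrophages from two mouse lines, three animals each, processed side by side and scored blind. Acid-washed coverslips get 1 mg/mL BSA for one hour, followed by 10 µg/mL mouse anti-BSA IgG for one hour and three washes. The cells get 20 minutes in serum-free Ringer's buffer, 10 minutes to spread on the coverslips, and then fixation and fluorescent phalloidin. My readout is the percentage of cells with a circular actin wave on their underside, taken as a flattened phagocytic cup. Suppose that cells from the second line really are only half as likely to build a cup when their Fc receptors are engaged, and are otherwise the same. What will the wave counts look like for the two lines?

I first want to know what these cells could respond to besides antibody. Acid washing leaves clean, adhesive glass, and macrophages reorganize actin whenever they attach, so spreading alone might produce some waves. But an hour in 1 mg/mL BSA covers most of that glass with a poorly adhesive layer, and ordinary attachment mainly gives edge ruffles and punctate podosomes. A broad ventral ring within ten minutes is much more characteristic of spreading on IgG.

How much background would matter? As a rough illustration, true rates of 40% and 20%, with an independent 5% background, would read as 43% and 24%. To erase the contrast, antibody-independent waves would have to rival or exceed the Fc-driven ones, which seems unlikely here. A BSA-only coverslip would measure that floor.

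I also wonder about the buffer and leftover proteins. Free BSA or antibody could form soluble complexes that occupy receptors, but the washes and serum-free incubation should leave little of either. Twenty minutes in ordinary Ringer's, with its calcium, is too brief to starve the cells seriously. Phalloidin arrives after fixation, so it cannot create waves by stabilizing actin in living cells. Fixation catches only the waves present at that moment, but since the lines are otherwise identical, it should miss the same proportion in each.

I expect the second line to show about half the percentage of wave-positive cells seen in the first, for example 20% against 40%, with the waves that do form looking alike. Any small background would nudge the ratio slightly above one half.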